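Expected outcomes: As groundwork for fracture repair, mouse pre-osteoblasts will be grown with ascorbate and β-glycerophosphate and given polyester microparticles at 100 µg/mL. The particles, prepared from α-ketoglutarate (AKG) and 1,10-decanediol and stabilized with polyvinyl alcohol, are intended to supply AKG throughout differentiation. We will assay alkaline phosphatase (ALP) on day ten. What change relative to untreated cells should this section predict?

Colleague's comments: A forecast based on AKG alone accounts for only part of what goes into the well. Where a drug forms part of its carrier's backbone, freeing it also frees the rest, and the outcome reflects both. The rest, in this proposal, is decanediol, and pre-osteoblasts take these particles up avidly. As written, you should expect ALP to fall, which readers would take as a refutation of your hypothesis.

That direction is an observed property of this polymer, which also raises inflammatory cytokines in lipopolysaccharide-stimulated macrophages. Toxicity from the diol is probably involved. Your dose can yield only about 0.35 mM in the medium, under the 1 mM at which free decanediol reduces proliferation, but exposure within cells may be higher.

To predict an increase, replace it with the better-tolerated 1,8-octanediol, whose particles raise ALP and mineralization with little effect on those cytokines. React it 1:1 with AKG at 120 °C under vacuum for 36 hours. There is no need to regret the lost hydrophobicity, as more hydrophilic particles perform better still. For those, include 6 kDa polyethylene glycol at the same mass as AKG, precipitate from methanol into water, and check by NMR for roughly 13% incorporation by weight.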